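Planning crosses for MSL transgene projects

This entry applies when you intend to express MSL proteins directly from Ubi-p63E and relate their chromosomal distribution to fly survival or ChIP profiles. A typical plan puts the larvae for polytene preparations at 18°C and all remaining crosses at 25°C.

Blot your assay tissue from both temperatures before merging results.

1. Split one cross between incubators, because cooling raises co-expressed Ubi-p63E MSL1 and MSL2-FLAG at 86Fb in adult msl-1-null females, unlike GAL4/UAS expression.
2. Collect your own tissue, matching sex and stage, since the effect is unproven elsewhere.
3. Probe both proteins in twofold dilutions on one gel against total protein, so that loading cannot mislead you.
4. Proceed if levels match. If they differ reproducibly, first try one temperature for all assays, because dosage can affect the outcome.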